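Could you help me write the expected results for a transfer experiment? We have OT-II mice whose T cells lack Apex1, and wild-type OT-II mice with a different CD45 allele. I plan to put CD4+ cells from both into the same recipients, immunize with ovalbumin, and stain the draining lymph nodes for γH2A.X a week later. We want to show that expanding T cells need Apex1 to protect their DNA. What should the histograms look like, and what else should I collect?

Most people would draw the knockout histogram to the right, reasoning that poorer repair gives more γH2A.X. Draw it to the left. Healthy T cells responding to antigen are already strongly positive, because the stain reports kinase signaling at breaks and stressed forks. Apex1 makes a break when it cuts an abasic site, and without that cut the lesion sits in an intact backbone. The mutants also divide poorly and die more, and you should not count on collapsed forks to make up the difference.

Your prediction is therefore less γH2A.X and fewer divisions, with more abasic sites and more apoptosis. Test it this way.

1. Stain naive and two-day-activated wild-type cells to learn how bright normal proliferation is. Expect a severalfold rise.
2. Label both donor populations with a division dye, transfer equal numbers, and make sure both can be distinguished from the host.
3. On day seven, divide knockout intensity by wild-type intensity within each mouse. Expect a ratio below one.
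4. Recalculate it in gates matched for division number and DNA content. A gap that closes points to reduced cycling, while one that remains makes reduced repair signaling more plausible.
5. In additional recipients, sort by genotype and division on day four or five, and measure abasic sites with an aldehyde-reactive probe. Your claim about DNA protection rests on this assay. The excess should be greatest beyond two divisions.
6. Stain for annexin V and cleaved caspase-3 around day five. Dim γH2A.X with abundant lesions and apoptosis indicates failed repair.
7. Re-express Apex1. Full-length and redox-dead versions should restore division and clear the lesions, whereas an endonuclease-dead version should not.

The evidence for the lower signal is limited, its causes have not been separated, and findings differ between labs. Run a small pilot before committing the full cohort.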